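A treatment chosen for one transformation may perform a second, whose products are then attributed to the starting material. Hydrochloric acid, used to unmask a phenol, can also strip bromine from a very electron-rich ring or substitute chlorine, probably by reversing bromination. One pure compound becomes a family of three.

A bulky label for sulfur-modified cysteines can likewise split linked protein pairs, probably at a delicate sulfur bridge. The gel then displays single subunits that did not exist until someone tried to detect them.

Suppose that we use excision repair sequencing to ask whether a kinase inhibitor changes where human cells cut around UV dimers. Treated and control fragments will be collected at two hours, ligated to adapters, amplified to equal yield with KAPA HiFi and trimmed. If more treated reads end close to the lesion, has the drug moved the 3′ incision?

Like the single subunits, short reads may originate in the procedure. KAPA HiFi can amplify fragments that escaped 3′ ligation, probably through mispriming on adapter-like bases within them. The trimmer removes those bases, leaving a premature end and a false downstream motif. Poorer ligation in the treated sample could thus imitate a drug effect.

No conclusion is safe until each library's flanks are examined. For every read length, measure how often the next three genomic bases equal the adapter's first three. If short reads show an excess over chance, remove matching reads of all lengths from both groups, without extending them. Base any claim about the drug on the shift that remains.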